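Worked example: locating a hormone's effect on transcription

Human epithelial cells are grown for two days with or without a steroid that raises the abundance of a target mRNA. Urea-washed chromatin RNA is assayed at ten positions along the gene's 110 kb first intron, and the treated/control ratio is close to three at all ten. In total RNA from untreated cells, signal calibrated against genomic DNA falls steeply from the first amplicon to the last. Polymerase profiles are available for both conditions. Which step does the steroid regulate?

A flat chromatin ratio can mislead when excised introns stay on chromatin and are degraded slowly enough for their 3'-weighted signal to cancel the nascent gradient. Here, however, the control's total RNA declines steeply, as is typical of long mammalian introns. Lariat degradation therefore outpaces elongation. Since the gradient survives in a sample containing all the lariats, retaining some on chromatin cannot erase it.

The ordinary reading applies. Signal at position x in an intron of length L is approximately F × [(L − x)/v + 1/ks], where F is productive initiation, v is elongation speed and ks is processing rate. A splicing change would affect the ratio most near the 3' end, and an elongation change would affect it most near the 5' end. An initiation change scales every position equally.

Confirm that the slope is indistinguishable from zero given the replicate errors, average the ratios within each biological replicate, and report a roughly threefold increase in productive initiation with its uncertainty. Polymerase density over the gene body should rise correspondingly.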